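Uptake curves are fitted to learn how quickly plastic particles equilibrate with a dissolved pollutant. The customary exponential starts at zero, leaving no room for the rapid burst that often comes first. The rate constant rises to cover the omission, sometimes severalfold, and yet the curve looks satisfactory.

Thus a fault can appear in an estimated quantity when it originates in one that was never estimated.

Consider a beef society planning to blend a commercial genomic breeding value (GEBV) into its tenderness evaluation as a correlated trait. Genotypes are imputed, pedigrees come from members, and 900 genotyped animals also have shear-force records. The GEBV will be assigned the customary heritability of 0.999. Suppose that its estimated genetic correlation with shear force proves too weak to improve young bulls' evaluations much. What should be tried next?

Here the quantity never estimated is the heritability. Like the curve's starting point, it is plausible in principle, and any error in it must be taken up by other parameters. Noise from imputation and wrong parentage corresponds to the burst, and the GEBV's genetic variance to the inflated rate.

Take a true correlation of 0.50 and a GEBV heritability of 0.49. Counting independent noise as genetic should give roughly 0.50 × √0.49 = 0.35, and the society might discard a worthwhile predictor. This is a theoretical expectation. An omitted positive residual covariance should act in reverse, so refitting may not raise the figure.

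The next step is therefore to estimate what was assigned, because GEBV heritability in such data can be as low as 0.4. Fit the GEBV alone, and audit parentage, sample identity and imputation if the result is clearly below one. Refit the pair with both residual variances and their covariance free, requiring only positive definite matrices. Unless the GEBV residual converges to zero, carry these estimates into the evaluation.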